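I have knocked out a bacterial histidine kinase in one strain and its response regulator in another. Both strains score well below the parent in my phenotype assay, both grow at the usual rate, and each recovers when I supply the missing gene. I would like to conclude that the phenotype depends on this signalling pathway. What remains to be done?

You still need a strain lacking both genes. Each existing knockout keeps one partner, which might cause the defect through stray phosphorylation. Adding back the missing gene also reunites the pair, so recovery cannot rule that out.

Make an unmarked, in-frame double deletion and assay it beside the parent and both singles. A defect that is rescued by returning both genes supports your conclusion. If the confidence interval for its difference from the parent excludes any meaningful loss, the pathway is dispensable under these conditions, however impaired the singles are.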